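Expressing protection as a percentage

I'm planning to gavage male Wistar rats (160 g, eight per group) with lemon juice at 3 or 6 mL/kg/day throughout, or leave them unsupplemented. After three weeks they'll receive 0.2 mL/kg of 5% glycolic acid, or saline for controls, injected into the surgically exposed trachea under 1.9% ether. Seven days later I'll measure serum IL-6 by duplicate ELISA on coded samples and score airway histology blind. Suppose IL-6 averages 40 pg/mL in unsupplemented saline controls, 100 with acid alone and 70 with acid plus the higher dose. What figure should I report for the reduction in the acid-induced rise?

I'm reading circulating IL-6 from any source, so the ELISA includes normal production and anything left from the neck wound or ether exposure. Could those account for the apparent acid response? The saline controls have the same surgery and anaesthetic, so those contributions are already in their 40 pg/mL. That leaves 60 pg/mL attributable to acid. If the juice regimen did nothing, I'd expect about 100 in the treated rats, and if it abolished the rise, about 40.

I also wonder whether juice, or the daily gavage itself, could lower background IL-6 without touching the response to acid. To explain the whole 30 pg/mL difference, it would have to cut the background from 40 to 10, which seems unlikely, especially as gavage stress would tend to raise IL-6 if anything. A smaller shift would alter the estimate modestly, and juice-treated saline rats, if included, would show it. With the means given, 40 is the appropriate reference.

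I'd report a 50% reduction in the acid-induced rise in serum IL-6, calculated as (100 − 70)/(100 − 40) × 100. At 6 mL/kg/day, the excess over unsupplemented saline controls fell from 60 to 30 pg/mL on day seven. Dividing by 100 instead gives 30%, which describes the fall in total concentration. I'd give the three means and a confidence interval alongside the 50%, and let the histology speak to protection of the airway itself.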